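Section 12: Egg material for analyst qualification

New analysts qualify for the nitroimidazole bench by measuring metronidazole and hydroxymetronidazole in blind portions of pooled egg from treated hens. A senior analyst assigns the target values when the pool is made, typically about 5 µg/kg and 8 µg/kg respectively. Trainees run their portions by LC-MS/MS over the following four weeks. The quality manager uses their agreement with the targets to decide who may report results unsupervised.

Freeze the pool at −20 °C on the day its targets are assigned. Both residues keep for a month frozen, whereas a month at 4 °C may leave less than half the parent drug and only about a quarter of the metabolite. A competent trainee given refrigerated material could fail for measuring it correctly.

1. Homogenise, pool and assay the eggs on the day of delivery, and immediately freeze the remainder in single-use tubes. This matters most, because later freezing saves only what has survived. Separate tubes also avoid repeated thawing, which would need its own check.

2. If any material has been refrigerated, forecast its contents before using it. For one month, multiply metronidazole by 0.40 and hydroxymetronidazole by 0.25. Our typical pool would contain about 2 µg/kg of each. For other periods, raise each factor to the number of months, remembering that this assumes first-order loss, which is unproven.

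3. Compare each forecast with its quantification limit, allowing for variation. If either is close or below, use solid-phase extraction with concentration, since the routine preparation may give no usable peak.

4. Prepare matrix-matched calibrators from below the lowest forecast to above the original value, within the validated range, so that both intact and depleted portions are covered.

5. During the first week, and again before grading, have the senior analyst measure replicate stored tubes against fresh standards. Divide each result by the initial value to find the fraction retained. Use the pool itself, because fresh spikes and deuterated standards added at extraction have not undergone storage and cannot expose the loss.

6. Record storage time and temperature beside every result, so that a change in the material is not blamed on the analyst.

Never recalculate targets or results with the forecasting factors. Their support is limited, and rates may vary with concentration and homogenisation. Verify stability before using a frozen pool beyond one month.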